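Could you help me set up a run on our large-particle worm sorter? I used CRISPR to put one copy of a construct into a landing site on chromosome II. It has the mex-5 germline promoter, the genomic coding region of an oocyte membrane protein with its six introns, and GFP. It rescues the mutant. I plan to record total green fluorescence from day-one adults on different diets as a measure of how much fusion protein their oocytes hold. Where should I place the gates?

Before setting gates, find out which tissues glow. The promoter suggests germline alone, but introns can carry enhancers that act elsewhere. Even a single-copy germline construct for an oocyte protein can be expressed in the intestine, and your sorter would add that light to the total.

First, list all the native sequence you kept. Scan both strands of the six introns for sites of tissue-defining factors, especially the GATA factors that drive intestinal transcription. Chance gives about 2Lp matches, where L is total intron length and p is the probability of a match at one position given the base composition. Hits only suggest where to look. Your prediction is oocytes plus any such candidates.

Next comes the step that matters most. Image whole worms, including an exposure long enough to show dim tissues, beside age-matched untagged worms at identical settings. Do this for each diet. Gut granules autofluoresce, so subtract the controls' mean intestinal intensity and judge the remainder against their variation. An excess that is specific to the GFP channel and recurs in independent insertions is probably real. Subtracting an untagged blank on the sorter would leave that excess in your oocyte figure.

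If you find it, look for transgene RNA in the gut by in situ hybridization to distinguish local expression from imported protein. Then compare a version with mutated sites or synthetic introns at the same locus. If the signal persists, examine the promoter, untranslated regions and insertion site. The GATA explanation is unproven, and how common or strong such expression is remains unknown, so your own controls must decide.

Since your readout needs a single source, consider rebuilding from cDNA with synthetic introns. Image that strain too, confirm that it still rescues, and then set gates against untagged adults. Your present rescue shows that the protein works, but not where it is made.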